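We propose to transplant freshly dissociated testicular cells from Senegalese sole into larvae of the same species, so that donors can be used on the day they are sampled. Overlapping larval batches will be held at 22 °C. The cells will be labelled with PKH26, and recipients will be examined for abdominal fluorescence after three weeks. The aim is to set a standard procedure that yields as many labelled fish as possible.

Recipient stage will be settled first. With thawed cells, injection as metamorphosis begins (about day 10, 5.2 mm) leaves roughly a quarter labelled, over twice the yield on day 6, 16 or 20. The optimum for fresh cells is unknown, so one preparation will be injected on one day into larvae before, at the onset of and late in metamorphosis. At three weeks we will score against uninjected controls, divide positives by larvae injected and section a few. We will adopt the best stage with label inside the gonad, or use onset if the comparison cannot be run.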